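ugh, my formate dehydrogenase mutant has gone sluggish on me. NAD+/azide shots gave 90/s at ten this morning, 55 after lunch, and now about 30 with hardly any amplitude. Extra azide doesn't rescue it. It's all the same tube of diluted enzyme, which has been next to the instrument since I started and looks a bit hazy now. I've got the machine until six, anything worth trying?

Yes, make a fresh dilution from cold stock. Haze and fading amplitude suggest that tube has been aggregating in the warmth, and spinning won't restore it.

Flush the lines, spin the stock cold for five to ten minutes at top speed, and check its A280. Dilute only enough for half an hour, keep it on ice, and give each load five minutes to reach temperature. Then repeat this morning's condition.

If you're back near 90/s, collect your essential points first, repeating that reference every half hour. If it drifts again, try 10% glycerol in both syringes, with its own reference. If fresh enzyme is still slow, remake the NAD+ and check the cell temperature.

Drop the afternoon data, and save a few shots to recheck the late morning points.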